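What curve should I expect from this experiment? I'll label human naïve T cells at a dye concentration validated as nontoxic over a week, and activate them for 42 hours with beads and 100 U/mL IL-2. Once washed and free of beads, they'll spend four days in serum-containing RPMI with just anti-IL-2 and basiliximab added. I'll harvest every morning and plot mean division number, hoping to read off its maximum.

Dye toxicity would be most people's first thought, but your validation covers the whole experiment. Consider instead that the input you are shutting off has two jobs. Wherever a proliferation signal also maintains viability, blocking it erodes the very population being followed. Without IL-2, your curve should rise at first and then become unreliable as cells die. It may flatten, dip or jump, depending on which cells remain, so its maximum could mislead you in either direction.

For a readable plateau, include 31.6 U/mL recombinant human IL-2 with the anti-IL-2 (MQ1-17H12, 5 µg/mL) and basiliximab (1 µg/mL). It is an empirical finding that this dose, despite outstripping the antibodies' neutralizing capacity, keeps these cells alive without lengthening their burst. Don't assume the same without basiliximab. Retain some wells under your original conditions, and confirm that the two curves overlap for as long as both have enough live cells.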